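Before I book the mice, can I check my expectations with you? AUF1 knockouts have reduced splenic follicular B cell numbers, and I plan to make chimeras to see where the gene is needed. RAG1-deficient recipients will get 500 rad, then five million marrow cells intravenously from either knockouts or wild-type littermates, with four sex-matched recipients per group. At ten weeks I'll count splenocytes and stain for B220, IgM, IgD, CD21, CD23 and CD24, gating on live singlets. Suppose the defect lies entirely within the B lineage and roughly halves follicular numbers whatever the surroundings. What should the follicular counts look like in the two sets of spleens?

You should see roughly half as many follicular B cells in the spleens given knockout marrow as in those given wild-type marrow. If the controls reached, say, 20 million, I'd expect around 10 million in the knockout group.

My first thought is that 500 rad is sublethal, so some host marrow will survive. Could that fill the gap? It can't, because RAG1-deficient progenitors cannot rearrange their immunoglobulin genes. Every IgM- or IgD-positive cell you count must be donor-derived. Surviving host progenitors may compete for marrow space, but both groups face that, and five million cells is an ample graft. Ten weeks is also enough to establish a mature follicular compartment. Nor should the empty host let the knockouts catch up, since you're supposing a defect that persists whatever the surroundings.

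I'd gate follicular cells as B220-positive, IgD-high, CD23-high and CD21-intermediate, with lower IgM and CD24 than transitional cells, and multiply by total live splenocytes. Absolute numbers matter because losing the largest splenic population shrinks the denominator, so percentages will understate the drop. Four mice per group should reveal a twofold difference if counts vary by roughly 20% within groups.

That result would show that the defect travels with the marrow. Assigning it specifically to B cells, rather than other donor-derived cells, would be the job of a later mixed chimera. For the prediction you're testing, go ahead and book the mice.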